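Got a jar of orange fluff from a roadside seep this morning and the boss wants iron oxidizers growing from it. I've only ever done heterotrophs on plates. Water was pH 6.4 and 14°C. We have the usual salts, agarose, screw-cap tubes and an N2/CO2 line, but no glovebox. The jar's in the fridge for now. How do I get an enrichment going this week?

Use FeS gradient tubes, where cells find their own level between iron below and air above. You won't need a glovebox.

Make the FeS today in a fume hood. Stir 13.2 g sodium sulfide nonahydrate into 15.4 g ferrous sulfate heptahydrate in 100 mL water at 50°C. Settle, decant and wash with deoxygenated water at least five times, until near neutral, then store under nitrogen. Keep acid away from the solids and washings, since it releases hydrogen sulfide. If you lack sulfide, try iron powder in the plug.

Per litre, the medium contains 1 g NH4Cl, 0.2 g MgSO4·7H2O, 0.1 g CaCl2·2H2O and 0.05 g K2HPO4. For plugs, mix it equally with FeS slurry and add 1% agarose. For overlay, supplement medium with 0.15% low-melt agarose and 5 mM bicarbonate. Autoclave separately and set 1 mL plugs. Cool the overlay, add 1 mL/L each of Wolfe's vitamins and trace minerals, gas with filtered N2/CO2 to about pH 6.4, and add 5 mL per tube, leaving air above.

Next day, inject 10 µL of fluff and four tenfold dilutions vertically through separate overlays. Incubate capped and dark at 15 to 20°C, including uninoculated controls because those rust too. Look for a sharp orange band within two weeks, confirm cells with a DNA stain, and transfer from the most dilute positive.

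If growth is poor or heterotrophs take over, try liquid medium matched to the seep's major ions, still under air. Set the FeS slanted on a plain agarose base, leaving a bare shelf beside it so sinking cells can settle clear of the nearly anoxic FeS.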